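In differentiated intestinal Caco-2 cells fed 5 mM taurocholate (bile salt) mixed micelles, 10 µM BLT-1 leaves uptake of fluorescent 22-NBD-cholesterol unchanged but more than halves uptake of 21-methylpyrenyl-cholesterol, a pyrene probe. BLT-1 inhibits the cholesterol receptor SR-BI. Under these conditions, testing BLT-1 with NBD alone misses a large effect, and extra replicates will not recover it.

The likely explanation is that the pyrene probe enters partly through SR-BI, although BLT-1 could act on another target. NBD may enter passively or through another transporter, such as NPC1L1. How well either probe reflects native cholesterol here isn't established.

Results differ between labs, so check NBD in your own system. Its uptake can fall with high doses of the NPC1L1 inhibitor ezetimibe (about 50–100 µM) in Caco-2 cells, and with SR-BI deletion in mouse macrophages. These effects could be off-target or indirect, and do not show that NBD responds to BLT-1. Before using NBD as a passive control, test it with ezetimibe and knockdown of SR-BI or NPC1L1.

To detect BLT-1's effect under the Caco-2 conditions above, use the pyrene probe. With other cells, carriers, SR-BI inhibitors or label positions, run a pilot first.

1. Give each probe at 5 µM, with and without inhibitor. Radiolabelled cholesterol can replace pyrene as the comparison tracer.

2. For a workable readout, wash with buffer containing 2 mM taurocholate, lyse in 0.5% SDS, and read against standards made in lysate. Use excitation/emission settings of 330/400 nm for pyrene and 470/530 nm for NBD.

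3. If only the comparison tracer falls, calculate replicates from its effect and variance. This pattern does not identify the target, so check that the inhibitor's effect shrinks after SR-BI knockdown.

4. If NBD falls, check cell viability and repeat without SR-BI. NBD may be usable if the drop requires SR-BI, whereas a persisting drop points to another cause.

5. If neither falls, check inhibitor activity, receptor expression and the carrier. In PC-3 prostate cancer cells, BLT-1 roughly halves pyrene uptake from high-density lipoprotein but leaves uptake from low-density lipoprotein unchanged.

NBD remains the better probe for staining lipid droplets or detecting esterification. In PC-3 cells, it reaches droplets and is esterified, whereas the pyrene probe is not detectably esterified.

For uptake studies, choose a responsive tracer before choosing the replicate number, and do not rule out SR-BI from an unchanged NBD signal alone.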